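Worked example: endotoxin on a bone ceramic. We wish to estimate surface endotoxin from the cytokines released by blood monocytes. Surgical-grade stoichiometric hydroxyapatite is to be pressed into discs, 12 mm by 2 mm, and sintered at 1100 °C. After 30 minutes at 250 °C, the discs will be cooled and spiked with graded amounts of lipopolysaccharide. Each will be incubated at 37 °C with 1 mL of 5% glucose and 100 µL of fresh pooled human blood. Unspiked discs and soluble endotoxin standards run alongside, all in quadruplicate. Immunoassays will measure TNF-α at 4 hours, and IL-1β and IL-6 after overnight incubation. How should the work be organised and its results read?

Run it as planned, with separate quadruplicate sets for the 4-hour and overnight harvests, all using the same blood pool and endotoxin-free materials. Include a zero standard, collect cell-free supernatants, and read each cytokine against its own soluble endotoxin curve from the same time point. Expect unspiked discs near the blank and rising responses with increasing spike. Report endotoxin equivalents per disc, using values within the rising part of the curve.

Separate sets keep early sampling from disturbing the overnight cultures, and the timings suit the early release of TNF-α and the later accumulation of IL-1β and IL-6. The 250 °C step destroys existing endotoxin and will not alter a ceramic already sintered at 1100 °C. Unspiked discs show any response to the material itself, while comparing spiked discs with soluble standards measures recovery from the surface. Recovery within the customary 50–200% range supports reading directly from those standards, and the graded discs also provide a calibration on the material itself.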